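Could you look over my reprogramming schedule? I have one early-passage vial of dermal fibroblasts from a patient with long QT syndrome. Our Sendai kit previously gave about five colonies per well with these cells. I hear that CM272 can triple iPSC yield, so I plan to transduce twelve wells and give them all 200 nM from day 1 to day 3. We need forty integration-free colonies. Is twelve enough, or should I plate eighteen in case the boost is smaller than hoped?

Leave CM272 out of those wells. Given after Sendai, it can abolish colony formation, and eighteen wells could be just as empty as twelve.

The drug helps reprogramming factors bind chromatin, but it cannot replace them. It also induces interferon response genes, which probably stop the RNA replication that Sendai needs to supply those factors. The evidence is limited and the mechanism is unproven, but your last vial is too much to stake on it.

At your usual yield, forty colonies require eight untreated wells, so twelve give you a reasonable reserve. If you want the drug, switch to episomal plasmids and treat after transfection, starting at 200 nM for 48 hours. Do not rely on pretreating and washing out before Sendai. That is untested, and antiviral genes are already active after two days of exposure.

With spare cells, measure OAS1, MX1 and MX2 after treatment, and try three treated Sendai wells beside three vehicle wells. Follow vector RNA and viability for a week. Declining RNA in healthy treated cells would point to antiviral restriction.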